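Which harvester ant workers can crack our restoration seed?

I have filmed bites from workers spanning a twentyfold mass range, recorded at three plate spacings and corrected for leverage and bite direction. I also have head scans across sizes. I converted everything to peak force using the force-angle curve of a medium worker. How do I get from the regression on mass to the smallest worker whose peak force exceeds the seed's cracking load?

Best answer: Revisit that conversion first. The strongest opening angle can shift with size, so your wide-gaping small workers may be nearer their optimum than the large ones. A single curve could then push the exponent the wrong way and misplace your cutoff.

Using the scans to model force against angle, fit each size class's optimum and regress it on mass. Share one value only if supported, since evidence for shifts comes from one species. Scale each curve to a maximum of one, divide each force by its curve's value at the filmed angle, refit, and solve for the cracking load.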